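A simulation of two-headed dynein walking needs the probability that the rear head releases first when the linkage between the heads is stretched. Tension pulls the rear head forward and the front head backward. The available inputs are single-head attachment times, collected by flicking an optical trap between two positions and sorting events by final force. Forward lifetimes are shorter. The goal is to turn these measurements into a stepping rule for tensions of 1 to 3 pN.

If the heads release independently at tension F, with forward and backward rates k₊ and k₋, the rear head goes first with probability

P(F) = k₊(F)/[k₊(F) + k₋(F)].

Any directional error therefore passes straight into the stepping rule. If a protocol tripled k₊ for a symmetric bond, P would rise from 0.5 to 0.75, and the simulated motor would gain coordination from the instrument.

Taking inverse lifetimes as these rates assumes that only the final force matters. Yet a flick can load the bond at thousands of piconewtons per second and may change how it fails. The rates should be obtained without that shock.

Consider a gradually rising force. The attached fraction S obeys dS/dt = −kS. With loading rate r(F) = dF/dt, this becomes dS/dF = −kS/r. The density of rupture forces is p = −dS/dF, so

k(F) = r(F)p(F)/S(F).

The procedure follows from this relation.

1. To load gently, move the stage back and forth beneath a fixed trap at 5–6 pN/s, such as 90 nm/s at 0.06 pN/nm.
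2. Because survival is counted from zero force, retain only attachments that form with the bead centered.
3. Because compliance lowers r, measure it from line fits to the 200 ms preceding each rupture.
4. Calculate k for each direction, and compare the rupture distributions with a Kolmogorov–Smirnov test.
5. Check that complete nucleotide-free motor domains show asymmetry. Compare low-force rates with unloaded fluorescence lifetimes, allowing for faster release under vertical load.
6. Calculate P wherever both directions have data, and bootstrap the entire calculation.

Overlay the old and new rates by direction before using any flick data. Where they conflict, report protocol dependence, vary the rise time, and base the rule on ramps unless you intend to model sudden loading. Such a conflict is documented for just one dynein fragment, and the spike remains a suspected cause.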